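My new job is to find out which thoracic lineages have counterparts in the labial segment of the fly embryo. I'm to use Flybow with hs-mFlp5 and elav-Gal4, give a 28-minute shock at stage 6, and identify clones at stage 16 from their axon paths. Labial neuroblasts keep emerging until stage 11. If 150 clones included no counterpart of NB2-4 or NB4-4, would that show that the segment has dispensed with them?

A blank in a survey means something only if the missing item had a fair chance of being picked up. Here there is one early opportunity for marking and a long period over which the candidates arise. If they become markable only as they arise, the last ones can stay rare even in a large collection.

NB2-4 and NB4-4 are both late arrivals in the trunk. Their labial counterparts could be present and unswitched, and I would be crediting segment identity with an effect of my water bath.

In the trunk, Flybow recombination probably waits until a neuroblast has left the neuroectoderm, and often until it has divided once. I should suspect the same further forward, and test it.

So I'll shock separate cohorts at stages 5–8 and stage 11, scoring thoracic clones in the same embryos as a positive control. Labial absence only becomes interesting once those two lineages turn up readily in the thorax. When matching counterparts, I won't insist on first-born neurons or their axons, since many clones will probably lack them.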